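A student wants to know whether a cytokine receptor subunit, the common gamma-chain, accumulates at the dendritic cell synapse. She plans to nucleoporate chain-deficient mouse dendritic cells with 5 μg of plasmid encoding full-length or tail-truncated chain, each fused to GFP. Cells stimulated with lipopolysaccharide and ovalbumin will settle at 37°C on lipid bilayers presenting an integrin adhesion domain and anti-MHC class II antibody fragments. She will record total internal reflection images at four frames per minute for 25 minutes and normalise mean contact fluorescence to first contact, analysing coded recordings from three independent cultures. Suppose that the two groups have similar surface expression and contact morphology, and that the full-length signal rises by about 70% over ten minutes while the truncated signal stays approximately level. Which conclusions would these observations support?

The first alternative to consider is that a settling cell gets brighter in TIRF simply because it presses more membrane and cytoplasm into the evanescent field. Normalising to first contact could magnify that effect, since the initial contact is often loose. To explain your result, however, it would have to add about 70% in one group and almost nothing in the other. Both constructs are membrane proteins with similar surface expression, the contacts look alike, and you are measuring mean intensity, so greater area alone adds nothing. The flat truncated signal shows that this optical contribution is small.

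The same comparison deals with GFP. If the tag drove clustering or delivery to the contact, it should do so in both fusions. Nucleoporation and lipopolysaccharide stimulation are also shared. Bleaching over the roughly 40 frames in ten minutes should affect both similarly and would tend to understate the rise.

Removing the tail could also change how far GFP sits from the glass, but only by a few nanometres against a field depth of roughly 100 nm. That would produce a small, constant brightness difference, which normalisation removes, and it would not generate a progressive increase.

The observations would therefore support the conclusion that the tagged gamma-chain accumulates at this model synapse over about ten minutes, and that its cytoplasmic tail is required for that accumulation. Because the cells lack endogenous chain, the comparison is not blurred by native receptor. The data would not distinguish lateral recruitment and retention from vesicular delivery, identify the tail's binding partner, or show that signalling is needed. If she wants to say that MHC class II engagement specifically triggers the accumulation, she should add bilayers carrying only the adhesion ligand. Extending the claim to endogenous chain at real T cell contacts would need conjugate imaging.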